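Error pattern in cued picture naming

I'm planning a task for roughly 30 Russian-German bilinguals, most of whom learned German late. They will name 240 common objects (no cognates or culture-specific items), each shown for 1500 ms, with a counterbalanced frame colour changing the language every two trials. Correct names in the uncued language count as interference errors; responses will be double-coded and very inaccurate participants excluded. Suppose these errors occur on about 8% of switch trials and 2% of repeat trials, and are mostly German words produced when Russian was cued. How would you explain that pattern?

To become an interference error, a picture has to be recognised, activate its names, and have the wrong language's name selected and spoken. The first alternative route is that the requested word was never available, so the participant offered the one they knew. But late learners of German should mostly lack German words, which would produce Russian responses to German cues, the opposite of your pattern. A missing word is also equally missing on switch and repeat trials. Even if gaps, including forgotten Russian words, caused the whole 2% on repeat trials, they would leave the extra six percentage points on switches unexplained.

At the recording stage, a slow response could spill past 1500 ms into the next trial, where it would be in the wrong language after a switch. However, it would name the previous picture, so it would not meet your definition of a correct name in the uncued language. Slow responses may be lost as omissions, but they should not create these errors.

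That leaves selection between two available words. With about 120 trials of each type, you would see roughly ten switch errors and two or three repeat errors per person, so the excess is concentrated where the previous language has to be abandoned.

I would read this as a real switch cost in language control, with the asymmetry expected from inhibition of the dominant language. To name in their weaker German, participants suppress Russian and boost German strongly. That setting lingers when the cue changes, so the German word sometimes wins. Switching into German is less affected because speaking Russian needs little suppression of German. Sustained damping of Russian throughout the mixed task may add to this. The errors alone cannot separate lingering Russian inhibition from lingering German activation, and your language histories should confirm that Russian is still dominant, but carry-over of control is the likeliest explanation.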